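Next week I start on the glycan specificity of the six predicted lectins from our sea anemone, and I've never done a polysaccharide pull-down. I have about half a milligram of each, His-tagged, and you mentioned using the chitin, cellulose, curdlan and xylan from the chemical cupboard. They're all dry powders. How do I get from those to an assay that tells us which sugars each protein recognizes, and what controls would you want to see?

Wash the powders into slurries, mix each with each protein, and compare bound and unbound fractions by SDS-PAGE. That shows which polymers they bind, and competition with soluble sugars then narrows down the specificity.

1. Make a binding buffer of 20 mM Tris pH 7.5, 150 mM NaCl, 5 mM calcium chloride and 0.05% Tween 20. Exchange proteins out of phosphate, which precipitates calcium.
2. Swell 100 mg of each powder overnight in cold buffer, wash three times and resuspend at 20 mg/mL. Don't heat curdlan, because it gels. Xylan can be largely soluble, so check that a pellet survives washing.
3. Spin the proteins at top speed for ten minutes, since aggregates masquerade as binders. Save an input sample.
4. Mix 10 µg of protein with 2 mg of polymer in 200 µL, dispensing slurry with a cut tip. Rotate for one to two hours at 4 °C.
5. Spin at 10,000 g for three minutes, keep the supernatant, and wash quickly three times with 500 µL. Change tubes at the last wash to leave behind protein stuck to the plastic.
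6. Heat the pellets in SDS sample buffer, keeping curdlan to about 45 °C, and run equal proportions of input, unbound and bound material. Use Coomassie, or an anti-His blot for faint bands.

I'd want a no-polymer tube for every protein, an unrelated His-tagged protein as a negative, and wheat germ agglutinin on chitin as a positive. The screen uses only about 50 µg of each lectin.

For each hit, preincubate with 100 mM GlcNAc, glucose, xylose, mannose, galactose or fucose, and separately test 10 mM EDTA in calcium-free buffer. Selective competition is your best evidence of specificity. If monosaccharides fail, try matching oligosaccharides, since many sites span several residues.

Don't write off a protein that binds nothing. These polymers won't reveal most galactose, mannose or fucose binders, so take those proteins on to sugar-agarose resins or a glycan array. Include GlcNAc-agarose, since a lectin that needs terminal GlcNAc might find too few accessible chain ends on chitin.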